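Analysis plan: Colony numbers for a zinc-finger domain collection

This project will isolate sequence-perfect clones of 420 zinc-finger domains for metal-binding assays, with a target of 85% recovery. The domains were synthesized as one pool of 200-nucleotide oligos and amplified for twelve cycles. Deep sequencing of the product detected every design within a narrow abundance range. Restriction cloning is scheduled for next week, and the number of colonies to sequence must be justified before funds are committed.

The natural starting point is to simulate picks from the amplicon counts. We will report that only as a best case, since ligation, transformation and plating can deplete designs so strongly that additional picks rarely retrieve them. Our interim budget will allow for 50% recovery, a weakly supported precaution that our own measurements will replace.

The deciding forecast will come from plated transformants. After brief outgrowth, we will harvest plates whose independent colonies greatly outnumber the intended picks and sequence the plasmids with minimal amplification. Remaining plates will be held for picking. We will assess skew through correlation, dropouts and Gini coefficients against the amplicon at matched depth.

Forty-eight pilot clones will provide u, the rate of pure, readable picks, and q, the perfect-sequence rate. Taking p as each design's harvested frequency, with undetected designs at zero, we will select the smallest N for which 1 − (1 − u·p·q)^N averages at least 0.85 across all 420 designs.

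We will check discoveries against this curve after each batch. If the target is unreachable, or finding designs becomes dearer than remaking them, we will resynthesize the remainder as a smaller pool.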